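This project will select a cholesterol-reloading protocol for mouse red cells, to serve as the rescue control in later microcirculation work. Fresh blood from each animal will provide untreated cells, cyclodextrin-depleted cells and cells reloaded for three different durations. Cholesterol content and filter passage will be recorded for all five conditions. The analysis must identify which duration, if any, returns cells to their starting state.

Picking the first duration that normalizes content could endorse cells whose cholesterol-enriched rim domains are still absent. Their poor filtration might then be wrongly declared independent of cholesterol. Selection will therefore also depend on microscopy.

Live aliquots will receive the cholesterol reporter mCherry-D4 at 0.55 µM for 25 minutes at 20 °C, followed by washing and immediate confocal imaging under a fixed attachment and spreading schedule. Parallel aliquots will receive 0.75 µM BODIPY-sphingomyelin for 15 minutes to mark central domains.

Because the rationale rests on limited room-temperature work with human cells, we will first verify that untreated mouse cells have rim domains and that depletion removes them. Untreated replicates will set tolerances before reloaded samples are scored.

A blinded scorer will determine domains per visible face and rim fraction, meaning rim domains divided by all domains. A duration qualifies only if both measures and content match the same animal's baseline. Mean intensity will not count as evidence.

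If none qualifies, we will state which features recovered and try other regimens. Any relationship with filtration will be reported without claiming causation.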